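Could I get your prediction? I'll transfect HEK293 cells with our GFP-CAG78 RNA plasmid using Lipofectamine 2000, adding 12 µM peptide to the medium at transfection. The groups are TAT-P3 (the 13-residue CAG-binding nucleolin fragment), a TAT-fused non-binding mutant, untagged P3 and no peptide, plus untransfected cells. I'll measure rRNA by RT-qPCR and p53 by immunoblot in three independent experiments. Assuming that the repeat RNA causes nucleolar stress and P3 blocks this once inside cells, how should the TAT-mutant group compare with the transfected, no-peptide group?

The most plausible route to a false answer would begin at transfection. If a cationic peptide reduced plasmid delivery, cells would make less repeat RNA, and restored rRNA with lower p53 would look like rescue. Neither readout measures the dose of toxic RNA, and the untransfected and untagged-P3 groups could look exactly as expected.

There is enough peptide to take this seriously. At 12 µM, TAT supplies roughly 100 µM positive charge, against a few micromolar DNA phosphate in a typical transfection. However, the plasmid is already packaged in cationic lipid when it meets the peptide in the medium. TAT would have to dismantle those complexes or substantially block their uptake, while itself competing with salts, cell surfaces and any serum proteins. Association with TAT does not generally prevent DNA from entering cells, and HEK293 cells transfect very readily. A modest shift in expression is possible, but the large fall needed to imitate rescue is unlikely. The TAT-mutant group also guards against this error, because interference by the tag would appear there too. Measuring GFP-CAG78 RNA in the existing cDNA, after DNase treatment of the RNA, would confirm comparable expression in every arm.

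The mutant could instead cause stress of its own, since arginine-rich peptides can accumulate in nucleoli. At this concentration, though, a single short TAT sequence is usually well tolerated, and there is no particular reason to expect an effect rivalling that of the overexpressed repeat.

The TAT-mutant group should therefore look essentially like the transfected, no-peptide group, with reduced rRNA and elevated p53 relative to untransfected cells. The rRNA change will be clearest in the 45S precursor, because mature rRNA turns over slowly. The mutant enters cells but cannot bind the repeat, so it should give no rescue. TAT-P3 should move both readouts towards normal, while untagged P3 should do little because it enters poorly.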